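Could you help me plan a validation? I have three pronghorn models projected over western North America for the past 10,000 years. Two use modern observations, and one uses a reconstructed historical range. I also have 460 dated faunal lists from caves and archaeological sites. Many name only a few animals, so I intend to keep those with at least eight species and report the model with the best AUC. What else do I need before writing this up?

Replace the single cutoff with a series, and ask whether the same model leads throughout. Do not count on the eight-species subset giving better discrimination. Rich sites, even those lacking pronghorn, may sit disproportionately in country your models call suitable. Keeping only those removes correct absence predictions as well as missed presences. That can lower specificity, AUC and the true skill statistic (TSS) while lifting sensitivity and precision.

1. Set each suitability threshold from modern data and leave it fixed. Enter every faunal list in all time slices its date range overlaps. Make sure none helped define the historical range.

2. Among lists without pronghorn, compare the fractions of rich and poor sites predicted suitable. If the rich fraction is higher, filtering will reduce specificity. Repeat among lists with pronghorn, where a higher rich fraction means increased sensitivity. This check matters because the pattern has little testing across species. If richness is unrelated to suitability, cleaner absences could still help.

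3. Start with all 460 lists and raise the minimum by one species at a time, up to about ten. Stop sooner if presences or absences run short. Record both counts and prevalence each time.

4. Tally true positives (TP), false positives (FP), false negatives (FN) and true negatives (TN). Calculate sensitivity as TP/(TP+FN), specificity as TN/(TN+FP), and TSS as their sum minus one. Precision is TP/(TP+FP), Sørensen is 2TP/(2TP+FP+FN), and F2 is 5TP/(5TP+FP+4FN).

5. Rank the three models at each minimum and report any reversals. A declining AUC alone condemns neither model nor filter. Likewise, gains in precision, F2 and Sørensen may only reflect higher prevalence.

6. Give most weight to sensitivity, F2 and Sørensen, since a long list can still miss pronghorn. Check that the leader is not simply overpredicting by examining its modern fit, its fossil TSS and AUC, and how it compares with a map marking everywhere suitable.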